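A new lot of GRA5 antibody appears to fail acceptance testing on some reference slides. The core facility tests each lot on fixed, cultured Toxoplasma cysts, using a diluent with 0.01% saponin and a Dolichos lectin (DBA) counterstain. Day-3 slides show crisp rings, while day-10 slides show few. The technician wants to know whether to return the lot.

Only the older cysts fail, and saponin is present throughout staining. Detergent sensitivity increases with maturation, so the diluent may be stripping GRA5. Retest fresh slides with one 10-minute exposure to 0.01% saponin, then block, stain, and wash without detergent. Restored rings implicate the buffer. Expect this pulse to leave walls DBA-negative at days 1 to 3, and locate those cysts by transmitted light and a bradyzoite marker. Keep companion slides in continuous saponin to show young walls, using 0.2% Triton X-100 for day 1.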